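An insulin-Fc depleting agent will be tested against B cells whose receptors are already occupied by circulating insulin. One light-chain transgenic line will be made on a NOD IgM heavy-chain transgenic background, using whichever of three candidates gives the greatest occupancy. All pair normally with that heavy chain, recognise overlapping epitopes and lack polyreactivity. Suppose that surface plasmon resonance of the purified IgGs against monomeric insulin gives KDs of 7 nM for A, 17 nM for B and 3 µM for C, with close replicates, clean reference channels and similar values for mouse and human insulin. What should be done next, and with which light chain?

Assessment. Receptor occupancy depends on free insulin concentration and on the affinity of each binding site as it sits on the B cell. Circulating insulin is monomeric and usually below nanomolar. At an illustrative 0.2 nM, the measured constants predict about 3 percent occupancy for A, 1 percent for B and less than 0.01 percent for C. Receptor bivalency cannot rescue C, since a soluble monomer does not bridge two sites. Species differences and measurement noise are also unlikely to alter the ranking, given the matching mouse and human values, close replicates and clean references.

The remaining gap is between the molecule measured and the one the mouse will express. The constants describe purified IgG on an instrument, whereas the line will carry membrane IgM. Transferring them assumes that the constant region and its surroundings leave the binding site unchanged. However, the first heavy-chain constant domain packs against the light chain, and exchanging it can shift variable-domain geometry differently for different light chains. Normal pairing establishes assembly without establishing preserved affinity. Such an effect is very unlikely to close the roughly 400-fold deficit of C, but A leads B by only about 2.4-fold, a margin that a modest structural change could reverse.

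Tolerance might also reduce surface receptor levels or encourage editing in an insulin-binding line. That applies to both strong binders, however, and with overlapping epitopes and no polyreactivity it offers no clear reason to prefer either. The format question, by contrast, can be answered in weeks, while making and breeding the wrong line would cost many months.

The next step is therefore to express A and B with the transgenic heavy chain as surface IgM in a B-cell line, and compare monomeric insulin binding at 37°C down to physiological concentrations, normalised to surface receptor. C is dropped with confidence. A is only a modest favourite, and the transgenic should be made with whichever gives greater occupancy on cells, taking A if they tie.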